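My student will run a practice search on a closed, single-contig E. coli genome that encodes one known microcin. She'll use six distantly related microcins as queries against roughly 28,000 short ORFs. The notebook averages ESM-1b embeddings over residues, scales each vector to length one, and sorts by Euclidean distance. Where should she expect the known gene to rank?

Losing the gene in an assembly gap would be the common concern, but your genome is closed.

What catches my eye is making every vector the same size before comparing them. Any distinction carried by size disappears, so unrelated things with similar orientations become close neighbours. Her Euclidean ranking will in fact be exactly a cosine ranking, which can put a true microcin outside the top five for every query, probably for that reason. She might conclude that embeddings cannot recognize the family.

I can't promise a miss, because findings from other groups are mixed. Have her check by running the notebook with and without the scaling line, keeping all 28,000 ORFs. On the untouched vectors, Euclidean or Manhattan distance should put the known gene in the top five for most queries. She should confirm that, then use those unnormalized distances on new genomes, and rerun any search that came up empty with scaling switched on.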